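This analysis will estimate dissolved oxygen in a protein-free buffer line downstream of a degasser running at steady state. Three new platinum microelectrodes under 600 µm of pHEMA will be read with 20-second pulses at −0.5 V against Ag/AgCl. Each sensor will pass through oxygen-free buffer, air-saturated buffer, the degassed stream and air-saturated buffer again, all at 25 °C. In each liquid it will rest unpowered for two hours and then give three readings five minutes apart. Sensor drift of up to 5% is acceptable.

Ordinary two-point calibration and averaging are appropriate. Electrodes under thick pHEMA can gain substantial current when hundreds of pulses accumulate, as happens when they are read every few minutes all day. Here each electrode receives only twelve pulses. At a provisional 0.1% per pulse, the gain would be about 1%, and even triple that would be acceptable. The five-minute spacing will therefore stand, with no drift correction.

1. Confirm from the log that the temperature held steady and that every two-hour rest was completed. This coating takes roughly 40 minutes to reach 90% of a change, so two hours allows essentially full equilibration.

2. Average the current magnitude over the final five seconds of each pulse. Then average the three readings to obtain one value per sensor in each liquid.

3. For each sensor, call the oxygen-free value Z, the first air value A and the stream value S. Calculate percent air saturation as 100 × (S − Z)/(A − Z).

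4. If a concentration is required, multiply the fraction of air saturation by the air-saturated oxygen concentration for the buffer's salinity, 25 °C and the day's barometric pressure.

5. Use the closing air value B as a routine quality check by calculating 100 × (B − A)/(A − Z). If it exceeds 5% in either direction, inspect the sensor and reference electrode, look for bubbles, and repeat that measurement. Record any such repeat.

6. Report the three sensor estimates with their mean and standard deviation. Repeated pulses on one electrode are technical repeats and will not be counted as independent observations.

The mean will be reported as the oxygen level of the stream at this degasser setting.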